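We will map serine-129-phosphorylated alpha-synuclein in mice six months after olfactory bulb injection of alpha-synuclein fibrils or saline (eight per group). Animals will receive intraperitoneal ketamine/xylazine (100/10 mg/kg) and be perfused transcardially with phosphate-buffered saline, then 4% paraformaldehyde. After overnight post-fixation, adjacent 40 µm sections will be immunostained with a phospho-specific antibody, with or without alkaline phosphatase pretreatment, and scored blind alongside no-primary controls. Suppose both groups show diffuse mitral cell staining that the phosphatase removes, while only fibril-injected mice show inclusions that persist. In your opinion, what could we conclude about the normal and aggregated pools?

The design separates the two pools by their appearance, their dependence on fibrils and their response to phosphatase. Diffuse mitral cell staining in saline-injected mice shows that this signal needs no seeding, and its removal by phosphatase shows that antibody binding depends on an accessible phosphate. Inclusions appear only after fibril injection, which ties them to seeding. Adjacent sections, blind scoring and no-primary controls make that contrast credible.

One consideration is the anaesthetic, since ketamine/xylazine alters neuronal activity and lowers body temperature, and either could shift phosphorylation of the soluble protein. To change the interpretation, however, it would have to create the diffuse pool from essentially nothing or determine which structures resist the enzyme. Exposure lasts only minutes before perfusion, allowing limited cooling, and both groups receive the same dose. It might nudge the intensity of diffuse staining, but your conclusion rests on whether staining disappears from sections treated after fixation. Nor could a few minutes of anaesthesia produce inclusions in just one group. There is no reason to change the protocol.

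The persistence of inclusions is most simply explained by dense packing that restricts the enzyme's access to the phosphorylated epitope. Loss of the diffuse signal under the same treatment confirms that the enzyme was active. Resistance here means resistance in fixed tissue under your digestion conditions.

You could therefore conclude that the staining distinguishes a normal, phosphatase-sensitive pool of serine-129-phosphorylated alpha-synuclein in mitral cells, present with or without seeding, from a fibril-induced, aggregated pool that is relatively phosphatase-resistant. Diffuse mitral staining alone should not be counted as pathology, and phosphatase pretreatment offers a practical way to map the inclusions without that normal background.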